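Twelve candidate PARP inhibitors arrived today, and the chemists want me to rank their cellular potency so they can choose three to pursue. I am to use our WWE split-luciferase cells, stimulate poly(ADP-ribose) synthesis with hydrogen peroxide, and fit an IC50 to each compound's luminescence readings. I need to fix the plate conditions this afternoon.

The tempting start is 500 µM peroxide for maximum stimulation, but that suppresses this reporter, leaving little response to inhibit and an unreliable ranking. Its 30-minute working range is roughly 12.5–50 µM. Because cells differ, I will first titrate twofold across 3–200 µM and select a dose where light is still increasing.

Every compound also goes onto matched cells with nonbinding WWE R163A on the N-terminal fragment. After dividing each line's means by its vehicle mean, I will fit only decreases specific to the sensor. Dimming in both lines counts as interference.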